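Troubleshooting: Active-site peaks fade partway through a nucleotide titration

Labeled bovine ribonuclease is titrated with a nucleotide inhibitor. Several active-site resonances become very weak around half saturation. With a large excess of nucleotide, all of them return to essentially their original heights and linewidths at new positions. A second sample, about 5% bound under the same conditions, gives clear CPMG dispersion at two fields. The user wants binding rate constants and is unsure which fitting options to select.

Select the ordinary two-state model, with a floating population and the same R2 for free and bound enzyme.

That choice fails when the complex itself exchanges among conformations. The bound R2 is then unexpectedly high, and an equal-R2 fit returns too small a population and too large a Kd. Such exchange shows itself through peaks that remain weak near saturation, and it calls for fixing the population from the titration and freeing the bound R2. Here the peaks recover completely. Fading confined to the middle of a titration is expected from free-bound exchange, the very process you want to measure.

1. Extract a reference Kd from the titration. Use fast-exchanging peaks or analyze full lineshapes, since the positions of strongly broadened peaks need not track occupancy.

2. Choose residues with clear dispersion and no overlap, and fit both fields simultaneously with the Bloch-McConnell equations.

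3. Share kex and the bound fraction, pB, among all residues, and optimize both. Allow one |Δω| in ppm for each residue and a single R2 for each residue at each field.

4. Look for systematic residuals, and compare each |Δω| with the distance between the free and saturated peak positions.

5. Convert the population to Kd = (1 − pB)(L/pB − P), where L is total nucleotide and P is total enzyme sites in the dispersion sample. Compare this with the reference value, because correct shifts alone do not test the population. If the two differ, first recheck the concentrations, pH and temperature, and whether the data define pB well.

6. Calculate koff = (1 − pB)kex and kon = koff/Kd, carrying through the fitting and concentration uncertainties.

With narrow bound-state lines and consistent Kd estimates, the analysis is complete, and you can report these rates as they stand.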